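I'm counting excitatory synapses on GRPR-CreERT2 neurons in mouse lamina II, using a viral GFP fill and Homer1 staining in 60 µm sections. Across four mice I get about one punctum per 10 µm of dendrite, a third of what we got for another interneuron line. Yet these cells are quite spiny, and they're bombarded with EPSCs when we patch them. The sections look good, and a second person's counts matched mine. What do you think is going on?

My best bet is that Homer1 is under-reporting the synapses on these cells. Many excitatory synapses on GRPR neurons stain weakly or barely at all, for unknown reasons, even when their neighbours are bright. Spines and frequent EPSCs both suggest plentiful input, and a second counter would miss the same unlabelled synapses.

Check your existing stacks by scoring the fraction of spine heads containing Homer1, since nearly all should carry a synapse. Empty heads amid brightly labelled neuropil at the same depth point to low Homer1 in these cells.

If so, co-inject Cre-dependent PSD95-tagRFP AAV (about 5 × 10^9 genome copies in 300 nl) with your GFP virus. Give tamoxifen four to five days later and perfuse two weeks after that. Count tagRFP puncta in dendrites expressing both constructs, using the same marker for your other line. Extra PSD95 can alter synapses, so check that puncta face glutamatergic boutons and spine density matches your GFP-only tissue.

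Meanwhile, stain spare sections from both lines for Homer1, VGLUT2 and either PSD-95 or GluA2 to see whether the gap closes. Those last two usually need pepsin (start at 0.5 mg/ml in 0.2 M HCl, 37°C, 5 to 10 minutes), so secure the GFP signal first with tyramide amplification.

If puncta instead fade with depth or are weak everywhere, suspect poor penetration or overfixation. Count within the top 5 to 10 µm, incubate primaries for three days and limit postfixation to two hours. If the heads are positive, check that your counts included those on faint necks, which easily look detached.

Should labelling stay ambiguous, use a Cre-dependent PSD95.FingR virus or immuno-EM for GFP. I wouldn't report a lower synapse density yet.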